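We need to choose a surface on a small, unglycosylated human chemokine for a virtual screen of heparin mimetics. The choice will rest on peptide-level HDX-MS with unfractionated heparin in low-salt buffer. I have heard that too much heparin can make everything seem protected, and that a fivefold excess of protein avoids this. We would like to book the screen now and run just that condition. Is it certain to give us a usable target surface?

No, although it is the right place to begin. Equimolar heparin can indeed blanket a small protein with apparent protection and strip away coverage. For α1-microglobulin in low salt, five proteins per chain gives better coverage and more confined protection than two. Your chemokine may need another ratio, and labs differ in what they find. Compare 5:1, 2:1, 1:1 and no heparin in replicate, with 30-second labeling. Favor 5:1 unless 1:1 also maps cleanly, and hold the screen until you have a reproducible, well-covered patch.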